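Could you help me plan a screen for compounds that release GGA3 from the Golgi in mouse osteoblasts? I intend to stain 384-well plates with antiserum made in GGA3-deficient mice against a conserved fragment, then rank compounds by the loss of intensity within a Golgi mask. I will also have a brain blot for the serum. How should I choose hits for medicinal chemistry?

Your blot uses brain, but your screen uses osteoblasts, which might contain little GGA3. Such serum binds GGA1 on blots even though the donor mice make it. If that carries over to fixed cells, you could end up optimizing compounds that move GGA1.

First blot your osteoblasts beside brain for all three GGAs, with purified standards. Then stain wild-type and GGA3-null osteoblasts identically in your plates, confirming by blot that GGA1 and GGA2 are unchanged. Start ranking compounds only if removing GGA3 abolishes the Golgi signal.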